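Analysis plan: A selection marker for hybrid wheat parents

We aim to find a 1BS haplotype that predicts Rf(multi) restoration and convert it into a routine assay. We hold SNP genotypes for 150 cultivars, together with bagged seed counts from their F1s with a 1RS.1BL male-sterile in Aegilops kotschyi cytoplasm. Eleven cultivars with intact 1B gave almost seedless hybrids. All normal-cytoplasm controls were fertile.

Coding those eleven as nonrestorers could tie our marker to haplotypes that actually restore. A functional allele can give a seedless F1, and fertile controls do not locate the fault on 1BS. We will therefore leave their phenotypes unassigned, pollinate the hybrids with the 1RS.1BL maintainer, and bag marker-selected 1B + 1RS.1BL offspring. Families matching a single-dose restorer, near two seeds per spikelet, will be coded as restoring. Limited evidence suggests that most will. A nonrestoring code will require continued sterility through additional backcrosses and with another tester. Association testing will follow these assignments.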